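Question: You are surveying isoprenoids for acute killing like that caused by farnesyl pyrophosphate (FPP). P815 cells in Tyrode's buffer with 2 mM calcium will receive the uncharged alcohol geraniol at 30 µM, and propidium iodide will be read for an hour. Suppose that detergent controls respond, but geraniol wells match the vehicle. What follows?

Model answer: Adding a lipid to a solution of divalent ions raises the question of whether it stays dissolved. FPP can precipitate in calcium-containing buffer, probably lowering the delivered dose, which is why sparing assays give it in saline 10 minutes before adding 2 mM CaCl₂.

That kind of loss needs a negatively charged group with which calcium can form a salt. Geraniol has none, and 30 µM is far below its solubility limit. There is therefore no reason to delay calcium. Run the assay in Tyrode's as planned, and conclude that this concentration causes no detectable membrane permeabilisation in these cells within an hour.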